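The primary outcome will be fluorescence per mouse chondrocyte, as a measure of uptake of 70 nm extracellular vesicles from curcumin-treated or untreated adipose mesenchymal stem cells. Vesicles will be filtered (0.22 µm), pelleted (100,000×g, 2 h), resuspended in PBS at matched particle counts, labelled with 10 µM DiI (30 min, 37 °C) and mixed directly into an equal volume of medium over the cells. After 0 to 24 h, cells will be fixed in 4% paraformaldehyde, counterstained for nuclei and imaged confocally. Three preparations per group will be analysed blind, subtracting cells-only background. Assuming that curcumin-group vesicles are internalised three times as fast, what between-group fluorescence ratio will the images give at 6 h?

Fluorescence will track uptake only if DiI reaches the cells mainly in vesicles. Here, nothing removes unbound dye after labelling, so both groups will receive about 5 µM DiI, a concentration routinely used to stain cells directly. At typical particle counts, vesicles will hold only a small share, leaving free dye and aggregates to label membranes and be endocytosed. Cells-only background contains no dye and will not correct for this.

Although both groups share this signal, it compresses their ratio. For illustration, vesicle signals of 3 and 1 on a dye background of 20 give 23/21, or about 1.1. Measuring the real difference will require removing free dye and aggregates, for example on a density gradient, rematching particle counts and including an identically processed dye-only control.

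As written, the protocol will give brightly stained cells in both groups and a 6 h ratio close to 1, despite the threefold difference in uptake.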